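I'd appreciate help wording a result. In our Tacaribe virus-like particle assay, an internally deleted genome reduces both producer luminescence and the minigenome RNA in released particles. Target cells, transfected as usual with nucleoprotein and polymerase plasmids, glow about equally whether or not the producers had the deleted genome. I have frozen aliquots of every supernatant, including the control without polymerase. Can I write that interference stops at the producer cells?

Your particles contain less minigenome, yet targets supplied with nucleoprotein and polymerase show no loss of signal. That mismatch suggests the helpers are concealing interference, probably by easing competition for those proteins or by amplifying unequal inputs to the same plateau. Hold that sentence until you have tested untransfected cells.

Thaw matched aliquots and apply each to untransfected and helper-transfected targets side by side. Include a dilution series of the control lacking the deleted genome, and read at 72 hours. Base your conclusion on the untransfected set, as long as its control declines with dilution and stands clearly above the no-polymerase sample. If you cannot get signal without helpers, adjust their amounts for well area, titrate, and recheck the dilution response.

Express each reading as a fraction of its own set's control. Inhibition seen only in untransfected cells means the effect transfers and the helpers hid it. Support for this behavior is still thin, so report both sets. To claim continued competition inside targets, you would also need to equalize minigenome input.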